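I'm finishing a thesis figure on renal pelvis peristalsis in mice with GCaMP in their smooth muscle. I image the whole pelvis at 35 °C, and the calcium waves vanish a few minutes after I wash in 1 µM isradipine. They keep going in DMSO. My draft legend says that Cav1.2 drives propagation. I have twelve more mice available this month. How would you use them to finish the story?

Hold that legend. Had you picked nicardipine at the same concentration, you would probably have seen waves of normal frequency and length. Isradipine also inhibits T-type channels, and nicardipine may leave Cav1.3 working, although nobody has settled why they disagree.

Use the twelve as a pilot, with three each for isradipine, nicardipine, the T-type-selective TTA-A2, and time-matched DMSO. Cover 1 nM to 10 µM by factors of ten, imaging for five minutes after each ten-minute incubation. Count proximal and distal waves separately. On space-time maps, score every wave's travel as a percentage of that recording's longest, then average per mouse. Check whether the apparently silent wall still twitches.

Write "L-type dependent" only if both dihydropyridines work in the submicromolar range. Should yours remain the only effective one, write "isradipine-sensitive" and offer Cav1.3 block, T-type block, or both. Inhibition by TTA-A2 would add evidence for T-type involvement without explaining isradipine. Either way, drop "Cav1.2" unless you can test a cell-specific knockout or drug-insensitive mutant.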